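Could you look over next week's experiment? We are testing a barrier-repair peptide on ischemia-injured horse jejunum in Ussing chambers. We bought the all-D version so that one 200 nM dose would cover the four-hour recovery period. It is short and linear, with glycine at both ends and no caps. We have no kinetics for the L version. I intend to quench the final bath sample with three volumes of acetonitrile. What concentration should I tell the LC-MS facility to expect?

Tell them roughly 6 nM in the vial, and possibly under 1 nM. Full survival would give 50 nM, but your terminal glycines cannot be made D, and adjacent D-residues may not shield them from the tissue's peptidases.

I would normally take twice the L half-life. Lacking that, guess 80 minutes and bracket it with 40 and 160. Using 2^(−240/half-life), you get about 12% remaining, with a margin of about 2% to 35%. The central estimate is 25 nM in the bath before your fourfold dilution. Ask for standards from 0.5 to 60 nM in quenched buffer.

Have the facility look for glycine loss from the amino end, the carboxyl end and both, because switching to D-residues can change which product predominates.

That starting guess is thinly supported, and experience elsewhere is mixed. Test it first by sampling at 0, 20, 40, 80, 120 and 160 minutes. If the natural log of concentration falls linearly, the half-life is −0.693/slope. Make sure fragments accumulate too, since adsorption or uptake could also remove parent.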